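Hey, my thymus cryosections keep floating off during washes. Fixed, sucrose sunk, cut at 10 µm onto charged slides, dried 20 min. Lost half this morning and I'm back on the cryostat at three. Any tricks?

Dry them longer, since 20 minutes is short for fixed, sucrose-soaked tissue. Give them one to two hours at room temperature with a fan, or 30 to 60 minutes at 37 °C. Open a fresh box of charged slides too, as old ones lose their grip, and keep them at room temperature so sections melt on flat.

Wash by pipetting buffer beside the tissue inside a hydrophobic pen ring, with no shaker, and skip heated retrieval if you can.

At three, cut spares and try a mock wash on one dried slide. If it still lifts, postfix the others in 4% PFA for 5 to 10 minutes, antigens permitting, or dry them overnight. Gelatin-coated slides are the fallback. For future blocks, blot off excess sucrose and soak in OCT before freezing.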